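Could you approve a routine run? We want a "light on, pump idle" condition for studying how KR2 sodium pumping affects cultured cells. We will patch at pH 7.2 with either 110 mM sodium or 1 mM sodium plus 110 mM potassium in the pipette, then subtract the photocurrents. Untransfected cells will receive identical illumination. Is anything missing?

Light artefacts are the usual concern, but your untransfected cells cover those. I would look at how the idle condition is made, by supplying a lot of something else. If that ingredient mimics the treatment, it consumes part of your measuring range. Arabinose used to trigger bacterial gene silencing can do this: it suppresses some target genes even in controls, probably through the cells' sugar preferences.

Your potassium could similarly keep the pump working, so subtraction would understate its output. KR2 can transport potassium weakly, which probably also explains a small signal from its late O intermediate. Not every lab agrees, so check in your cells.

Add a pipette solution with 1 mM sodium and non-transported N-methyl-D-glucamine, matched in pH and ionic strength. If potassium gives more current, adopt the potassium-free baseline, but treat it as reduced pumping rather than idle, since even 1 mM sodium supports some current. Judge this electrically, because O can change without transport changing, and its absence demonstrates neither idleness nor proton pumping.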